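When can a modified molecule stand in for the original?

Two dye-labelled peptides can appear to mix differently within fibres when their dyes are swapped, even if few molecules carry a label. Each dye probably disturbs its carrier's interactions differently, so the images partly describe the labelling.

A mutant kinase can be active with the purification tag MBP and nearly dead with another, GST, although wild type tolerates both. Possibly one tag steadies the mutant, or the other strains it. Both results depend on an addition assumed to be passive.

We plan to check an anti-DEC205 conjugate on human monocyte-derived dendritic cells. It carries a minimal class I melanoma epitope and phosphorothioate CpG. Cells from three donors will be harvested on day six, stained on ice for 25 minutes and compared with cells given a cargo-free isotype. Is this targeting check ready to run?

The reagent has appendages that its control lacks, and appendages can make contacts of their own. Peptide and CpG occupy the position of the dyes and tags, so any binding they contribute would be credited to DEC205.

In mice, the coupled minimal ovalbumin epitope binds even receptor-negative dendritic cells on ice and resists receptor blockade. Coupled CpG binds too. For human cells and another epitope this is only a suspicion, which competition can test before you swap any attachment.

1. Compare cargo-free antibody, conjugate and an equally loaded isotype on receptor-high and receptor-low cells, below saturation.
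2. Add 100 µg/ml unlabelled antibody, 15 µM free epitope or 5 µM non-stimulatory phosphorothioate oligonucleotide 15 minutes beforehand, separately and together.
3. If free epitope lowers staining, try a longer peptide or genetic antigen fusion.
4. Recheck blockade before and after attaching CpG.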